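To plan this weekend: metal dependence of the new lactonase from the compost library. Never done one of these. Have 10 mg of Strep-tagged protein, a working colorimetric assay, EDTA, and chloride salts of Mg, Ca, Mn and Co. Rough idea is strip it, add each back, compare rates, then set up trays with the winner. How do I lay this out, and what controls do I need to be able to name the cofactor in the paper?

Your plan works, but add zinc, since many lactonases use it. Add-back shows which metals support activity, so naming the cofactor also needs metal analysis. Reserve 1 mg of untreated protein for ICP-MS with a buffer blank, strip 3 mg, and keep the rest for trays. Check the sequence family too, as it may point to iron or a two-metal site.

On Friday, dialyse at about 1 mg/mL against 5 mM EDTA in 50 mM HEPES pH 7.5, 150 mM NaCl at 4 °C. Take a mock sample through everything without EDTA. On Saturday, desalt twice into Chelex-treated buffer, using plasticware. Aim for under 5% of mock activity. If more remains, strip again with 1 mM 1,10-phenanthroline included.

Incubate 1 to 5 µM stripped protein with each metal at 10 µM, 100 µM and 1 mM for an hour, since excess zinc often inhibits. Measure initial rates in triplicate at the same metal concentrations, alongside untreated, mock and stripped protein. Give every metal condition a no-enzyme blank, because metals can hydrolyse lactones or affect the dye. If your assay uses a pH indicator, match pH and buffer carryover carefully. If nothing restores activity, try overnight incubation and fresh Fe(II) without oxygen. If stripping precipitates the protein, express it in metal-supplemented media instead.

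For the paper, you want activity lost on stripping, restored by the metal, and matched by roughly one or two equivalents bound, so also send stripped and reconstituted, desalted samples for ICP-MS. Cobalt or manganese often beats the native metal, and the expression host influences loading, so report the metal in the recombinant enzyme and the best activator separately.

On Sunday, set trays with untreated protein at about 10 mg/mL, with and without the winner at 1 mM (nearer two equivalents for zinc). Even a site that fills only with added manganese can hold stray zinc, which binds more tightly. Before naming the metal in the structure, take an X-ray emission spectrum and collect anomalous data either side of the edges of the added metal, zinc and any other candidate it shows.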